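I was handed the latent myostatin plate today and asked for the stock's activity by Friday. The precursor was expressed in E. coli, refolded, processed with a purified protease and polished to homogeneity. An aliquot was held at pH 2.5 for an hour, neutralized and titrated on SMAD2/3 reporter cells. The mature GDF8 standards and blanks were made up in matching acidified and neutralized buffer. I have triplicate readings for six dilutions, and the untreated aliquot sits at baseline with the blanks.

The main job is to pick the dilutions that fall below saturation and read them directly off the GDF8 curve. Stock activity is then interpolated concentration × dilution factor, including the volume added during acidification and neutralization.

Is there any reason to distrust that reading? There would be with partly purified mammalian conditioned medium. Acid can bring out unrelated activity in such material, possibly from latent host TGFβ, and it mimics the ligand by being silent beforehand and dose-dependent afterward. In that case I would count only what GASP1 blocks, and check it against an acid-treated mock purification and activation by TLL2.

This protein came from E. coli, though, which makes no TGFβ or activins, and it was never in conditioned medium. The standards and blanks already cover effects of the treated buffer. A mock medium purification would have nothing to tell me.

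So I'll fit the curve, interpolate, check that the usable dilutions agree and average them. I'll report mature GDF8 equivalents, since the assay measures activity and cannot say how much protein left the prodomain.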